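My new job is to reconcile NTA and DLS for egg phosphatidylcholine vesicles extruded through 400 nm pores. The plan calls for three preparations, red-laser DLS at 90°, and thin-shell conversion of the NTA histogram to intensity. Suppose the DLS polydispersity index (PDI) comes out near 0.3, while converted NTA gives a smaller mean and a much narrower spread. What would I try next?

Before blaming an instrument, I should remember that one result will have passed through a mathematical filter. Filters that fade at both ends squeeze a distribution, and none can put back objects that were never counted. Mine falls to zero near 350 nm, where I expect plenty of vesicles, and discounts small ones too. That probably explains why converted relative variance typically runs about 40% short of PDI. I could waste days repairing a disagreement introduced by my own arithmetic.

My next move would be to drop the conversion, which doesn't close the gap in means anyway. I'll take the mean and relative variance from the number-weighted, iterative maximum-likelihood distribution. At this PDI, a mean 25–40% below the cumulant diameter is unremarkable. Relative variance should land within 0.05 of PDI, occasionally 0.08. If the gaps are larger, I'll run monodisperse beads on both instruments and look for aggregates.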